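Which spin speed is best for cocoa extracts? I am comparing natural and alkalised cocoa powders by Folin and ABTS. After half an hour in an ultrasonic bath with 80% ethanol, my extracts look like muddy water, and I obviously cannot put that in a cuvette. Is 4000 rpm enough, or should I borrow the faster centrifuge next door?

Speed probably matters less than the stage at which you remove the mud. Sonication can leave reactive compounds on particles, and anything you pellet or filter away never meets the reagent. In cloudy juice, that can mean Folin values roughly a quarter too low relative to reacting first. A faster spin will not recover it, and your two powders may lose different amounts.

Shake the extract, dilute it while suspended, and carry out the entire reaction muddy. Push the finished mixture through a 0.22 μm nylon syringe filter and read straight away. Give every tube, including standards and blanks, the same reaction time and filtration.

For ABTS, read reacted standards with and without filtration, because dye sticking to the membrane looks like antioxidant activity. Cocoa is coloured, so include a filtered blank containing sample but no colour reagent, and see that two dilutions agree.

I cannot promise the same loss in cocoa. Split an extract of each powder and calculate 100 × (1 − cleared-first result/cleared-last result). If that is negligible for both, clearing first is fine.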